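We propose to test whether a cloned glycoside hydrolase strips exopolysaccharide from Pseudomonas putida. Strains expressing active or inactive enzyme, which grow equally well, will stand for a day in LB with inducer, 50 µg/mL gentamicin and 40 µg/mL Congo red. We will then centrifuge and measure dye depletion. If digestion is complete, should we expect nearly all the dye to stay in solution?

Most reviewers would ask about unequal biomass, but the matched growth answers that. My concern is that all loss of dye is assigned to one material. Such totals absorb other contributions, and mislead most when the target is scarce. In RNA-binding surveys, for example, free protein accompanies crosslinked complexes and is scored as bound.

Your equivalent of that free protein is dye precipitated by gentamicin. It can pellet even when no polysaccharide survives, so an effective enzyme could appear weak. The loss is unquantified but could be large, and a cell-free blank won't reliably correct it, since cells may change the precipitation.

Please restrict gentamicin to the overnights. Resuspend those cells in antibiotic-free LB, start both strains at OD600 0.05, and omit the drug from every tube containing dye, controls included. Add endpoint plating with and without gentamicin to establish whether the hydrolase plasmid persists.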